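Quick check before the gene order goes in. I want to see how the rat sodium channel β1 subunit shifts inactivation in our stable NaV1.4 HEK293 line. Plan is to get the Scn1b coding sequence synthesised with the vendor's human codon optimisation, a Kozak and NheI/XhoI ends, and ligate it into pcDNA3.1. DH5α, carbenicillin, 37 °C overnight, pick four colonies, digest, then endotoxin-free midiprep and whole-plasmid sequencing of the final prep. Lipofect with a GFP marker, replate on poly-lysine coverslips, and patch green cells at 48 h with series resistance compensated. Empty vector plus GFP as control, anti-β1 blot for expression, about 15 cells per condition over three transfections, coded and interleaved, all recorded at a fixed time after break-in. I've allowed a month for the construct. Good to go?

Sodium channel constructs have a reputation for rearranging in bacteria, so we should ask whether a routine cloning month could end with a damaged plasmid. That reputation belongs mainly to the large pore-forming subunits, and NaV1.4 is already in our cells. We are cloning only about 660 bases encoding a small, single-pass protein, for which DH5α at 37 °C is reasonable. Sequencing the final midiprep also checks the actual DNA we transfect, including anything that changed during expansion.

The design has few traps. NheI and XhoI give directional insertion, and vendors routinely exclude the chosen sites during optimisation. Codon changes preserve the rat protein, including its signal peptide, and there is no tag to disturb either end. The blot will reveal a gross expression failure.

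Now suppose the blot looks good but we measure no shift. Green cells might lack β1, since the blot only reports the population. However, plasmids delivered together by lipofection usually enter the same cells, so occasional mismatches should only dilute the effect slightly. HEK293 cells may also supply some endogenous β-subunit activity, and β1 effects in mammalian cells are often smaller than in oocytes. That could make our shift modest, but the comparison with empty vector still measures what adding β1 does in this line.

Could we instead create a false shift? Inactivation drifts towards negative voltages during whole-cell recording, but the fixed time after break-in matches that between groups. If β1 increases current density, it could increase voltage error too. Series resistance compensation reduces this, and the inactivation midpoint is relatively protected because little current flows during the conditioning steps. GFP, lipofection and replating are shared by both conditions, while interleaving spreads out daily variation.

I would place the order and go ahead as planned. I am quite confident that a month is enough for this construct, and fairly confident in the recording comparison. The main remaining risk is a real shift too small to resolve clearly.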